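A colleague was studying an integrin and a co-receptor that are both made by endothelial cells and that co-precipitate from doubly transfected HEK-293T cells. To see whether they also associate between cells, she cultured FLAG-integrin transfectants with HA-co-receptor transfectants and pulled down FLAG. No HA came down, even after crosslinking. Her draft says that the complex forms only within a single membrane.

That conclusion is premature. The integrin may need co-receptor beside it before it can capture a neighbour's copy, and crosslinking cannot replace an absent protein. She should co-transfect FLAG-integrin with Myc-co-receptor, culture those cells with the HA-co-receptor cells, and run her original mix alongside. After precipitating FLAG, she should blot for HA, which only neighbours supply. HA per recovered integrin must exceed that from separately grown populations pooled after lysis. Evidence for this requirement is thin, but the added mix tests it for her pair.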